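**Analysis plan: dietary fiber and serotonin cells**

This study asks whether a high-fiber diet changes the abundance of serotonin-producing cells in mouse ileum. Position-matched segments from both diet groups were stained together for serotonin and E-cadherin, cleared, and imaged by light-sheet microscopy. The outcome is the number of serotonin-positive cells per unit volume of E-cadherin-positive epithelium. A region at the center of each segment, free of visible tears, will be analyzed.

**Region.** Standard outlining will be used. Screening 3D surfaces for peeled muscle and trimming incoming axon bundles matter when nerve signal is measured in the outer wall, where an unnoticed loss of myenteric plexus removes signal and bundles add it. Both our count and its denominator come from the epithelium, so neither structure enters the result.

**Calculation.** An analyst unaware of diet will segment the epithelium in the central region, count its serotonin-positive cells, and divide by epithelial volume. Diets will be compared with the mouse as the experimental unit.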